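# Soaking zebrafish larvae in ordinary morpholino partially knocks down genes in the gut

Ordinary morpholinos, antisense oligos that block translation or splicing, act in the intestine of zebrafish larvae when simply added to the water at 6 days post fertilization (dpf). A splice blocker lowers its target mRNA in the gut cells that take it up, and an anti-GFP oligo partially dims intestinal GFP. The effect is enough to change a phenotype: soaking in oligos against the inflammasome adaptor ASC or the cytokine IL-1β prevents the intestinal accumulation of myeloid cells after a high-cholesterol meal.

This matters when you need knockdown in the larval gut after about 5 dpf, when oligo injected into the egg is wearing off. Because morpholinos cross membranes poorly and often stay trapped in endosomes, it is tempting to dismiss soaking and assume that you need injection, gavage or a cell-penetrating conjugate. Here, enough oligo reaches its target without any of them.

A workable procedure is to immerse 6 dpf larvae in 20 µM morpholino for 24 hours, then keep it in the water during a short challenge, such as a 6-hour meal. Treat siblings with a matched control oligo. Existing protein must decay before its level falls, so allow longer for stable proteins. A 48-hour soak partially lowers GFP and is a starting point to adjust for others.

Uptake of fluorescein-tagged oligo is visible only in a specialized mid-intestinal segment, and is detected in epithelial cells but not in macrophages or neutrophils. The likely route is pinocytosis, by which enterocytes in that segment engulf gut contents. However, active oligo may also enter other cells at levels too low to see. Look for cell-autonomous effects in that segment first, without assuming that other regions are either knocked down or spared.

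To check delivery in your hands, soak ubiquitously GFP-expressing siblings from 6 dpf for 48 hours in 20 µM anti-GFP or control morpholino, both untagged because fluorescein overlaps with GFP. Compare intestinal fluorescence blind. Dimming relative to the control shows that active oligo is getting in.

Efficacy for other targets, challenges, ages and organs isn't established, nor is persistence after washout or performance relative to other delivery methods. Egg injection remains fine for early embryos, and soaking does not replace a null mutant when you need complete loss. For a short gut experiment at about 6–8 dpf, start with plain soaking, expect partial knockdown, and do not take a missing phenotype as proof that the gene is dispensable.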